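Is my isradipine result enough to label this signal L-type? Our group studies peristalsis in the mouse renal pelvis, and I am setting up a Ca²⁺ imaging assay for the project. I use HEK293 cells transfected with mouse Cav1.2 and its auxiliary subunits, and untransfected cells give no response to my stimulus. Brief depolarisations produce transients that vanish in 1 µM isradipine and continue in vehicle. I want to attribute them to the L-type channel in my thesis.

What a quick conclusion from one blocker can get wrong is the identity of the channel, provided that there are other candidates. Intact renal pelvis has them. Its waves may withstand nicardipine because Cav1.3 is relatively insensitive to dihydropyridines, and they may disappear in isradipine partly because that drug reaches T-type channels. For those waves, you would run concentration series of both drugs next to a selective T-type inhibitor.

Your recordings come from cells that respond only after you supply Cav1.2. There is no functional Cav1.3 or T-type response to confuse with it, so the straightforward reading is right, and a larger drug panel would not change it.

Subtract background and calculate each peak as ΔF/F₀ = (peak fluorescence − resting fluorescence) / resting fluorescence. Divide the response after treatment by the response before it, average within each independent transfection, and compare isradipine with vehicle. Show the untransfected cells in the same figure. You can then write that the evoked transients in these cells depend on the expressed L-type channel.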